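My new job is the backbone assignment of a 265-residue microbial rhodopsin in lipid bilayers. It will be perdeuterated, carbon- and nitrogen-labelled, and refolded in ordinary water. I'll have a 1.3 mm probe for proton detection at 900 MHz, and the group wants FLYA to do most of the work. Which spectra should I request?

That is a long chain to reconstruct from local matches. When records are grouped by one identifier, more records mean more shared identifiers, and more false neighbours that fit as well as the true one.

The six standard carbon-matching 3Ds group carbons only by their amide peak. That probably explains why they can leave three quarters of a similarly sized barrel unassigned despite excellent resolution. The evidence is narrow, but I suspect that my rhodopsin would also exhaust its booking mostly unassigned.

I'll therefore request the six plus one complete pair, which may double coverage. After (H)CANH, I'll run short sensitivity trials and choose either the 4D CO/CA pair, if signal allows, or the 3D nitrogen-linking pair. Running FLYA with and without the pair should show whether it helps here. Further spectra may add little, so once coverage levels off I'll verify and extend by hand.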